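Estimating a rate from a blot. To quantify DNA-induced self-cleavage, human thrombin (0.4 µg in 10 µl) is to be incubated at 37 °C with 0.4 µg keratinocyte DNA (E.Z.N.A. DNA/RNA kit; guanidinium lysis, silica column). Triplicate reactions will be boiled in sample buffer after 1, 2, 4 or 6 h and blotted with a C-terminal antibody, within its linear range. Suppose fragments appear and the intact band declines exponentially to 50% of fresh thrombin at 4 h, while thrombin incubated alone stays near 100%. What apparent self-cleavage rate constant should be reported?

Your calculation depends on band loss representing cleavage by thrombin itself, so I would first consider what comes with the DNA. Silica kits were designed to supply nucleic acids for uses such as PCR, where a trace of protease can go unnoticed. In a six-hour protein incubation it could matter, and thrombin alone would not control for it. However, the guanidinium extraction you describe involves no added proteinase K, and keratinocyte proteases would have to survive both denaturation and column washing in sufficient quantity to digest half your thrombin. That is unlikely. Residual guanidinium after normal washing should be roughly millimolar or less, far below unfolding concentrations.

Quantitative blotting also assumes that the protein dissolves and enters the gel equally in every sample. Thrombin binds polyanions, so DNA complexes could in principle remove it from the band. Those interactions are noncovalent, though, and boiling in SDS should release it. The fragments give positive evidence of proteolysis, and the stable control argues against appreciable loss to the tube. Following the intact band also means that fragments lacking the C-terminal epitope don't distort your estimate.

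Finally, thrombin autolysis occurs between molecules, so an exponential fit doesn't establish a unimolecular mechanism. A second-order decline with the same half-life would leave 40% at six hours, against 35% for an exponential, which a blot would barely distinguish. This limits extrapolation to other concentrations, but leaves an apparent constant valid as a description of your time course.

Report an apparent rate constant of ln 2 divided by 4 h, or about 0.17 per hour (4.8 × 10⁻⁵ per second). Specify 37 °C, your buffer, roughly 1.1 µM thrombin and 40 µg/ml DNA. Loss without DNA is negligible over this period, so no background correction is needed.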